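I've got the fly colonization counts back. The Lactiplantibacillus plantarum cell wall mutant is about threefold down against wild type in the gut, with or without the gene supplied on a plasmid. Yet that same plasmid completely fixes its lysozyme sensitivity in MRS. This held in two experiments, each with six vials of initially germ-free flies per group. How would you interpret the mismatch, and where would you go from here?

Most likely the plasmid is lost without selection in the vials. The lysozyme rescue shows that it makes functional protein in MRS, but you can't yet attribute the gut defect to this gene. I'd work through these causes in order:

1. The plasmid may be unstable or costly. Plate fly homogenates at your usual endpoint on MRS with and without antibiotic, including wild type with empty vector. Few resistant colonies indicate loss, while reduced wild type colonization indicates burden. A chromosomal copy fixes either.
2. Expression may be wrong in the fly, especially with an inducible or strong promoter. If retention is good, use the native promoter in single copy.
3. The mutation may be polar, with a downstream gene affecting colonization. Check downstream transcripts by RT-qPCR, then supply the operon or make an in-frame deletion.
4. A secondary mutation may be responsible. Sequence mutant and parent, and test an independent mutant.

Start the retention check and chromosomal construct together. If integration stalls, repair the native locus, which tests for secondary mutations but not polarity. Next time, use about ten vials per group and analyze log counts with vial as the replicate.

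Plate the food too, because flies continually reingest this organism. If the mutant is also threefold down there, transfer flies to sterile food daily to test gut persistence.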